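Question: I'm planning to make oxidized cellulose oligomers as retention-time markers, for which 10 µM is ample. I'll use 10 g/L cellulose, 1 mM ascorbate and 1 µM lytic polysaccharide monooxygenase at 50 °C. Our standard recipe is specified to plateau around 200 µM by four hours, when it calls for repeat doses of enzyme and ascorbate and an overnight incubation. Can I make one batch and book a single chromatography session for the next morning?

Best answer: Your repeat dose caught my eye, because piling on a reagent that drives a reaction can end up reducing its output. These mixtures can stall with usable ascorbate still present, so that enzyme alone restarts them. Adding ascorbate as well can give a smaller second crop, probably because peroxide harms the fresh enzyme, and that may well happen in your tube.

For it to upset your schedule, though, you would have to depend on that second crop. The first stage already provides about twenty times what you need, and you're reading where the peaks elute, so their size hardly matters. Follow the recipe as it stands, make one batch, filter it in the morning and book the single session.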